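To calibrate fluorescence distance measurements, researchers use maltose-binding protein, which is open when empty and closed with maltose. Protein made in mammalian cells can be closed from the outset, however, probably because it retains a cellular ligand. Weakening its pocket restores switching. The general point is that a site can be occupied although the experimenter has put nothing there.

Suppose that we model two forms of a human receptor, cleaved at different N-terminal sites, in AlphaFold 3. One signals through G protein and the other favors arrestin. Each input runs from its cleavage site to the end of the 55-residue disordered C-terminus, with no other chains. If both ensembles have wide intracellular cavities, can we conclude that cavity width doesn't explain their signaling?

These receptors are also presumed empty while carrying a potential occupant. An unrecognized occupant can drive different samples toward one shape, hiding the contrast being sought.

| Role | Distance standard | Prediction |
|---|---|---|
| Withheld partner | Maltose | G protein or arrestin |
| Likely replacement | Cellular ligand | C-terminal tail |
| Misleading state | Closed | Open |

The direction differs because a receptor spreads its helices to accept a partner. Two wide ensembles might therefore conceal one form's preference for a narrow cavity. The remedy differs too, since mutating the pocket would alter the very thing being compared.

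AlphaFold 3 can fill the cavity with the receptor's low-confidence tail, probably favoring opening by an unknown amount. Before concluding anything, cut both input sequences at the same position just after helix 8 and predict about 100 fresh models per form. Compare each with its full-length version to assess the tail, then compare the truncated forms for differences worth testing with conformational sensors.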